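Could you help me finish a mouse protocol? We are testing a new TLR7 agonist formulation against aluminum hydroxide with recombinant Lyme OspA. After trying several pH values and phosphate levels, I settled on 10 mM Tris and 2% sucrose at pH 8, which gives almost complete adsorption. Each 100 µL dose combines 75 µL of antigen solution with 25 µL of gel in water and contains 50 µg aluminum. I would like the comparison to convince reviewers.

Put 140 mM NaCl into the final alum mixture. With very little salt, aluminum hydroxide can capture nearly all the protein yet induce a weak response, so your agonist could win against an underperforming control.

1. Work out what you are injecting. Ionic strength is I = ½Σcz², with c the concentration and z the charge of each ion. Your Tris gives about 5 mM and sucrose gives none, leaving roughly 4 mM after the gel is added.

2. Aim for 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. For your volumes, the antigen solution should contain 6.7 mM Tris, 2.7% sucrose and 187 mM NaCl. Prepare a PBS candidate too, expecting that phosphate may displace some protein.

3. Spin down each finished formulation and assay the supernatant, using a gel-free tube to catch precipitation. Confirm folding with a conformational antibody. Keep a candidate that binds around three quarters of the protein, but investigate one that leaves most of it free.

4. Use the same mixing procedure and holding time on every dosing day. Monitor particle size or settling for consistency only. Salt promotes aggregation, but that explanation for its benefit is unproven, and there is no established target size.

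5. Immunize with 0.1, 1 and 10 µg OspA, always with 50 µg aluminum. Select the benchmark by antibody response across those doses, preferably backed by a functional antibody assay. If the budget covers just one alum formulation, use Tris–NaCl.

6. Include OspA alone to show that the alum is helping. Compare alum with the agonist after every injection, because their relative standing can change with boosting.

Support for the salt effect is limited and may not carry over to OspA, so regard 140 mM as a starting value. A matched arm lacking only NaCl will tell you how much it matters here.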